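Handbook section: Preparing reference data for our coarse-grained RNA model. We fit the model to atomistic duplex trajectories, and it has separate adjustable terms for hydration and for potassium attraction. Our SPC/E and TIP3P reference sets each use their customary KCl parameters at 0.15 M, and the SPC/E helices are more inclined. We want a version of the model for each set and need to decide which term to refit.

Most people would refit the hydration term first. That risks building an ion effect into the wrong term, because the K⁺ paired with SPC/E generally makes more major-groove and phosphate contacts despite equal concentration.

1. Simulate both waters with both ion sets, because only independent changes separate the causes. Keep mismatched runs for diagnosis.
2. Hold box size and ion numbers fixed, since these also affect binding.
3. Average inclination without the last two pairs at either end, which fray. Run replicates to measure noise.
4. Writing water first, with A for SPC/E and B for TIP3P, compute [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. This isolates the ion contribution. The rest of I(A,A) − I(B,B) is water's.
5. Count cations inside the nearest-RNA-atom distance minima, near 3.5 and 6.3 Å, to verify that binding also follows the ion set.
6. If it does, refit potassium attraction first and hydration afterwards. If the swaps differ beyond noise, fit them jointly, because they interact.

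Expect ions to explain half or more, but check each duplex, as the evidence is sparse.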